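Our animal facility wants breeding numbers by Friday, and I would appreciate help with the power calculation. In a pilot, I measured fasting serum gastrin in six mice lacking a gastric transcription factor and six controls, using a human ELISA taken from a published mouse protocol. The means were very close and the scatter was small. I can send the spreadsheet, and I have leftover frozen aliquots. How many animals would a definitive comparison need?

A quick calculation could have you breeding hundreds of mice to chase a difference that the assay has flattened. Published use does not guarantee that a human kit detects mouse hypergastrinaemia, although documented failure is limited to one ELISA.

Before using the pilot's means or variance, assay several acid-deficient mice with established high gastrin against matched normals. Include spikes and dilutions, which alone cannot demonstrate recognition of mouse hormone. If the expected elevation appears clearly, we can calculate numbers. If it is absent or much reduced, rerun your aliquots by mouse-validated radioimmunoassay and plan from those values.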